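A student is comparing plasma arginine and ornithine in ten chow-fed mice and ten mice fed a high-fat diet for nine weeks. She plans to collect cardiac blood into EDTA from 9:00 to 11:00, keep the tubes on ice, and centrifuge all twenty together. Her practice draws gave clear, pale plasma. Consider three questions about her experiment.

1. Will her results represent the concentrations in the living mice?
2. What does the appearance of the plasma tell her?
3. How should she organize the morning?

Arginine can keep turning into ornithine in chilled mouse blood, probably through arginase.

1. They may not. Two hours on ice can take arginine from around 100 µM to below 20 and ornithine above 150 µM, dwarfing a dietary effect. The evidence is preliminary, but she can check by splitting draws between immediate and delayed separation.
2. It shows only that there is no obvious hemolysis. Cleanly drawn blood can still lose arginine.
3. She should stagger the mice, centrifuge each tube immediately, and quick-freeze its plasma for storage at −80°C.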